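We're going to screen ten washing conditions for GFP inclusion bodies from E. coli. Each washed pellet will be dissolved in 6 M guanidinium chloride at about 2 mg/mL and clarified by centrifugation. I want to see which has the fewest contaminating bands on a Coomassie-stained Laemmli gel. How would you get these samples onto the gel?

Undissolved debris would be the usual concern, but your spin removes it.

What remains is a solvent that makes the gel's detergent insoluble. A reaction like that can look ruinous while leaving enough analyte free to separate.

Guanidinium and dodecyl sulfate will clog your wells, which might persuade you that ten cleanups are essential. Nuclear extracts, though, resolve without cleanup at about 3 M, probably because enough protein leaves the wells early. Inclusion body extracts may behave similarly.

Since losing a contaminant would flatter your purity, first run a known protein mixture with and without guanidinium, in distant lanes, and look for missing or shifted bands. Use the same handling for that check and your samples. Bring each to 3 M, which for your extracts means equal parts water. Boil with a quarter volume of 5× Laemmli buffer and load. Run at 80 V until precipitate forms and dye enters the stacking gel. Disconnect the power, flush the wells, refill the gel compartment with fresh buffer and continue.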